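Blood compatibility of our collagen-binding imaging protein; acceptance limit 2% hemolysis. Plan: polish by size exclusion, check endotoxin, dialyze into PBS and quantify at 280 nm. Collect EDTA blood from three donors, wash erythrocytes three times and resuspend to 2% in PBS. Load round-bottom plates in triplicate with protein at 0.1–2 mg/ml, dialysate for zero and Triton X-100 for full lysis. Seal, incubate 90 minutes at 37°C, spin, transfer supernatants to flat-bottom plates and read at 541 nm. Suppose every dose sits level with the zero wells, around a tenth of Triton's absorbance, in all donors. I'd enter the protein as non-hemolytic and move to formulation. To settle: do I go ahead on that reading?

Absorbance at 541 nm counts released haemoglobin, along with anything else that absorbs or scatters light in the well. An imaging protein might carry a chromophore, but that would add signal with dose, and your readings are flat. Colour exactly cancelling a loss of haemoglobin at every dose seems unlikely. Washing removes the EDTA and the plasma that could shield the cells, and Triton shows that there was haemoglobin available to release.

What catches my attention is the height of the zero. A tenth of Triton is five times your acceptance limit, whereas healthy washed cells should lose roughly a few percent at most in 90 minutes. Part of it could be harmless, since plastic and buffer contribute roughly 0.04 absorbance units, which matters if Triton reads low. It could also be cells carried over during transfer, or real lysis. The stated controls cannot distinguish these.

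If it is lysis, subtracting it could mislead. Subtraction assumes that the same background occurs in the protein wells, so is there any reason it would not? Washing has stripped away the plasma proteins that cushion red cells against plastic and handling, and the dialysate puts none back. Your test wells contain up to 2 mg/ml of protein, which may coat surfaces and protect cells as albumin does. If it prevented half the background while lysing about 5% of the cells itself, it would still sit level with the zero. The flat dose response makes such a balance less likely, but it is thin assurance when two percentage points decide acceptance. Fresh PBS would be just as protein-free and could not settle this.

I would hold the entry and repeat with BSA in the same dialysate, matched to each dose, as the zero. Keep the dialysate-only wells alongside, since plate absorbance is common to both and any gap will show protection. Move to formulation only if the BSA wells are low and your protein exceeds them by less than 2% of the range from BSA to Triton.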